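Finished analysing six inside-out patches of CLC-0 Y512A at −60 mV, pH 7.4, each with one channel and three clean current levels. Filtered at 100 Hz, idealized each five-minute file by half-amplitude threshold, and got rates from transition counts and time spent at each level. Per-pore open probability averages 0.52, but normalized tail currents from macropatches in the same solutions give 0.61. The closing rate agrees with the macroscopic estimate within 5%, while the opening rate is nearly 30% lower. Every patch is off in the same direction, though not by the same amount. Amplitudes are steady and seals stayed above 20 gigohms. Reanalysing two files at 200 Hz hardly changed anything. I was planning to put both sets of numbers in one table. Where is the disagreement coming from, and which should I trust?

Most likely your zero-current time includes closures of the slow gate, which shuts both pores together and still closes frequently in Y512A under your conditions. Analysing whole files counts these as fast-gate closed time, lowering the opening rate but sparing the closing rate, whereas normalized tails largely cancel the slow gate. About 15% of the time spent inactivated would turn 0.61 into 0.52, and variation in that fraction would explain the differences between patches.

To check, recalculate Po from the two conducting levels alone, as 2T2/(T1 + 2T2), where T1 and T2 are the times with one and two pores open. It should rise to about 0.61. The zero-level dwell histogram should also show a tail beyond the fast component.

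If so, removing only obvious gaps won't suffice, because some slow closures last under 200 ms and blend into the fast ones. Set a cutoff near five times the fast time constant, about 50 ms here, remove the longer closures and their transitions, and recompute. Occupancies should now be binomial, about 0.15, 0.48 and 0.37 for zero, one and two open pores. The briefest slow closures escape any cutoff, so if excess zero-current time remains, fit a model with inactivated states or use C212S, which inactivates much less.

Trust the macroscopic values for now, then tabulate both after correction, giving the cutoff, the effect of varying it from four to ten time constants, and the fraction of time excluded. If there is no long component and the occupancies are already binomial, check that the tail currents truly saturate, since normalizing too low inflates Po, and then check voltage offsets.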